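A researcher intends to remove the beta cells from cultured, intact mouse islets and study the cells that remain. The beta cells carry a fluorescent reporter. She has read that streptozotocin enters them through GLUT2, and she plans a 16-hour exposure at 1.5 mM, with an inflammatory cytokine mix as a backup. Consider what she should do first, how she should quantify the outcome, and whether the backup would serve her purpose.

Question 1: Which step matters most?

She must measure non-beta survival at her chosen dose. Uptake through GLUT2 suggests those cells will be spared, but at 1.5 mM she should expect almost every cell to die. Selectivity is likelier around 1 mM. Because this guidance comes from a single laboratory, she should compare vehicle with freshly dissolved drug at 0.5, 1.0 and 1.5 mM.

Question 2: How is survival calculated?

She pools trypsin-dispersed islets with their supernatant, adds a bright viability dye and excludes debris by flow cytometry. She counts living beta, living non-beta and dead cells, leaving the dead untyped because dying cells lose the reporter. Each type's survival is its living percentage of that total divided by the corresponding vehicle percentage. Counting beads check that recovery is similar. She wants reduced beta survival with non-beta survival near one, and lowers the dose if both fall.

Question 3: Would cytokines avoid the problem?

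She cannot rely on them. TNF-alpha, IL-1beta and interferon-gamma together can kill roughly half of islet cells in under two days, drawing on both populations. They require the same separate counts.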